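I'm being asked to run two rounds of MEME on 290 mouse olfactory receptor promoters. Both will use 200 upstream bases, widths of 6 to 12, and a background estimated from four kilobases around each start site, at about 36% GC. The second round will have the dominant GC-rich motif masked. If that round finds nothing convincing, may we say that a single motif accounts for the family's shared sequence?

Two rounds sound like two chances, yet both measure surprise against the same skewed expectation. Anything skewed in the same direction looks nearly normal each time. Removing a strong competitor doesn't alter that, and a mild excess still has to outdo the best flukes of a huge search.

In this plan the expectation is AT-rich, and so the casualties would be short AT-rich motifs. Homeodomain sites fit that description, and masking doesn't rescue them for MEME under a local background. An empty second round is what I'd expect even with those sites present. Reporting a one-motif promoter would undercount the family's regulators.

The thing to vary is the background, because real homeodomain sites missed under a matched model can be recovered under a genome-wide promoter model. I'll build one from all mouse promoters, repeat the searches with the other settings fixed, and carry forward candidates from every run. Only then will I ask whether composition explains them. Each needs a comparison with 10,000 dinucleotide-preserving shuffles, a binomial test of proximal against adjacent upstream counts, and a rank-sum test of conservation, corrected for the number of motifs. I'll rank triple passes highest, and plot site positions before discarding the others.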